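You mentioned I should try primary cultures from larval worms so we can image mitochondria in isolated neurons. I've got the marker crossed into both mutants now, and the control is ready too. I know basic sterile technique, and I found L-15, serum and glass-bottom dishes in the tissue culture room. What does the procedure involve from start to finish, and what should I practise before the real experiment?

You weaken the cuticle, digest the larvae and plate the cells, then image a day or two later. Zhang, Banerjee and Kuhn (2011) is the protocol to follow.

- Prepare L-15 with 10% heat-inactivated serum and penicillin/streptomycin, adjusted to about 340 mOsm with sucrose. Coat the glass with 0.5 mg/mL peanut lectin and rinse.
- Bleach adults and hatch the eggs overnight in sterile M9, aiming for 20 to 40 µL of packed L1s.
- Wash in water, then treat for two minutes with 200 µL of 0.25% SDS, 200 mM DTT, 3% sucrose and 20 mM HEPES, pH 8. Immediately dilute and wash five times in egg buffer.
- Digest in 100 µL of fresh 15 mg/mL pronase at room temperature, pipetting repeatedly, until most larvae have opened. This often takes around ten minutes, but some strains need up to 30, so judge each tube separately.
- Stop with cold medium, wash twice, let debris settle and plate the supernatant as a small drop.
- Let cells attach, add medium and keep humidified at 20°C without CO2.

Practise two or three times on the control, checking a drop every few minutes to learn the digestion endpoint. Try each mutant once too, as the control's timing may not carry over. You're ready when cultures stay clean and neurons reliably grow processes. Use those dishes to find gentle illumination, since light stress fragments mitochondria. Then prepare all three strains side by side on three separate days and score blind.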